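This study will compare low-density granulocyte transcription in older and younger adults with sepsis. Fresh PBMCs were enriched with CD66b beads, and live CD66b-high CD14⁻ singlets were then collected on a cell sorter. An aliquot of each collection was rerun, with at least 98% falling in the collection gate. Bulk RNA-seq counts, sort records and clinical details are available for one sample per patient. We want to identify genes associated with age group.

CD66b purity can overstate granulocyte content when a bead product from septic PBMCs is used directly, because CD66b-low CD14⁺ monocytic cells may be captured and counted as positive. Here, the sequenced cells were sorted as CD66b-high and CD14⁻, and purity was checked against that same gate. The monocytic population was therefore excluded before lysis. We will analyze the libraries as low-density granulocytes with a standard differential expression workflow.

1. We will review library size, mapping rate and RNA quality with age labels concealed. Exclusions will be limited to technical failures, and each will be documented.
2. We will retain genes with at least 10 counts in at least as many samples as the smaller age group contains, since very sparse genes offer little power.
3. We will estimate DESeq2 size factors and inspect principal components of variance-stabilized counts for batch effects and outliers.
4. We will fit a negative binomial model to the raw counts, with terms for sequencing batch, sex, illness severity and age group. Each patient contributes one sample, so no repeated-measures term is required.
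5. We will test the age coefficient and control the false discovery rate at 5% with the Benjamini–Hochberg procedure. Results will include log2 fold changes and their standard errors.
6. We will rank all tested genes by their Wald statistic for pathway enrichment, using gene sets chosen before the age labels are revealed.
7. We will refit the model without illness severity, because severity may itself be influenced by age, and report any conclusions that change.

The report will give the sorting gate and post-sort purity, and will attribute the findings to low-density granulocytes. No further depletion or adjustment for monocytic content is needed. Because the design is observational, differences will be presented as associations with age among adults with sepsis.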